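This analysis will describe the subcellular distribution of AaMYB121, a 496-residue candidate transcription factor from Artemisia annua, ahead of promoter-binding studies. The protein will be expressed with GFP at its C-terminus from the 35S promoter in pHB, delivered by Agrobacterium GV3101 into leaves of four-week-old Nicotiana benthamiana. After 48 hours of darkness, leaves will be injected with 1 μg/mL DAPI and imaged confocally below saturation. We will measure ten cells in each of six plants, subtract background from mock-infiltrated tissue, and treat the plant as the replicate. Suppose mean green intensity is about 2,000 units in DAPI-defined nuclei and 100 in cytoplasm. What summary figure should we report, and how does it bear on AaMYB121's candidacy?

Let's ask what besides AaMYB121 could make a nucleus green. DAPI sits exactly there, has an emission tail reaching into green and can photoconvert under ultraviolet light. At 1 μg/mL with ordinary confocal exposure, though, it is very unlikely to supply much of a 2,000-unit signal. We can collect GFP first in a sequential scan and give the mock tissue the same DAPI injection. Agrobacterium, darkness and injection can stress the leaf, but the resulting autofluorescence lies mainly in walls and damaged cells, so it would not explain bright nuclei in intact ones.

Next we take the tag and promoter. Free GFP enters nuclei by diffusion, so could cleavage or strong 35S expression produce the pattern? Our fusion is roughly 55 plus 27, or 82 kDa, large enough to make passive entry slow. Cleaved GFP would also light up the cytoplasm, giving nothing close to twentyfold enrichment, while overloading nuclear import would tend to lower the ratio.

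Then we have the leaf cell itself. Its vacuole squeezes the cytoplasm into a thin rim, so a measurement that includes vacuole will read low. We should draw our regions on visible cytoplasm, but even a twofold underestimate there would leave tenfold enrichment. That affects the precise number without changing the interpretation.

We should report a background-corrected nuclear-to-cytoplasmic mean intensity ratio of about 20, taking the quoted values as already corrected. We calculate it per cell, average within each plant, and give the mean and spread across the six plants. This describes relative concentration, not the fraction of total protein in the nucleus. AaMYB121-GFP is strongly enriched in nuclei in this host, which supports its candidacy as a transcription factor and justifies the promoter-binding studies, although DNA binding and regulatory activity remain to be shown.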